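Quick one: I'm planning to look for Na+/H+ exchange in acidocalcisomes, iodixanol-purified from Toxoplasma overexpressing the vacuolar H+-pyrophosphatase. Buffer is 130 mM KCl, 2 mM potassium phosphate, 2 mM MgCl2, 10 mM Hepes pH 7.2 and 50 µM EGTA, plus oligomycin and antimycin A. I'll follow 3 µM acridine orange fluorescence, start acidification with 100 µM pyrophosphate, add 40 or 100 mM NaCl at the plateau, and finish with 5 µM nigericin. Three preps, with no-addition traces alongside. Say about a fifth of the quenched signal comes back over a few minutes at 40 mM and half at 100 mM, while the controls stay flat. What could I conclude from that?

Let's start with what the salt does besides supplying sodium. Our buffer is roughly 280 mOsm, and the additions bring it to about 360 or 470. An ideal vesicle would shrink by around 20% or 40%, so we should consider osmotic dye release. But water equilibrates across such small organelles within seconds or less, and shrinkage concentrates their acid and dye, tending to preserve quenching. We would expect at most a quick step, as with dilution, whereas our signal returns over minutes. Sustained leakage would need membrane damage, which is unlikely with this moderate shrinkage.

Could the pump be fading instead? We have only 100 µM pyrophosphate, but exhaustion would also make the untreated traces drift, and they stay flat. Sodium could inhibit this potassium-stimulated enzyme and expose an existing leak. However, potassium remains at 130 mM, over three times the lower sodium dose, and magnesium is in twentyfold excess over pyrophosphate. Inhibition might contribute at 100 mM, but is a less likely explanation for the whole response.

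We can reasonably conclude that sodium causes dose-dependent proton release from the pyrophosphate-acidified compartment, supporting Na+/H+ exchange in these acidocalcisomes. Nigericin should release the remaining quench, confirming that it reflects a pH gradient, and a matched N-methyl-D-glucamine chloride addition would confirm sodium specificity. Because acridine orange responds nonlinearly, we should report the fifth and the half as fluorescence recovery, without converting them into proton amounts or a sodium affinity.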